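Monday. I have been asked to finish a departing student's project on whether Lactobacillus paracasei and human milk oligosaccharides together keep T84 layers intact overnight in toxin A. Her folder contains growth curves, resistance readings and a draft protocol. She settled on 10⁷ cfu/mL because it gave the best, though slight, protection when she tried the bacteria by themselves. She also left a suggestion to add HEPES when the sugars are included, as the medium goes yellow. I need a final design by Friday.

Her dose answers a different question from mine. The best inoculum for bacteria alone can be about a hundred times the best for the mixture, and beyond 10⁷ the joint effect may be lost altogether. I could follow her draft perfectly and miss it.

I'll take 10⁵ cfu/mL as my first guess and cover every power of ten from 10³ to 10⁸, with and without oligosaccharides. Washed cells go straight onto the monolayer, and toxin follows after two hours. I also need toxin alone, sugars plus toxin, and 20% MRS plus toxin as my reference.

For each well, R is the 20-hour TEER over baseline. Protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin). I want the density where the mixture beats the summed single effects by most.

I'm leaving out the HEPES. Working cultures can sit near pH 5, and neutralizing them might weaken protection. I'll record pH and viability instead. Nor will I choose by toxin-free TEER, which can hide an overdose. My first guess has little data behind it, so I'll repeat the peak with fresh cultures.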